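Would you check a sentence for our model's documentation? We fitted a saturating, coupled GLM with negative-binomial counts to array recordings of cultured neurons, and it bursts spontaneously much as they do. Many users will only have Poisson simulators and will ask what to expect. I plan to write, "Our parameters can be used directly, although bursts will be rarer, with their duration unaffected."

That sentence probably gets both frequency and duration wrong. With unchanged parameters, expect frequent, longer bursts. Rare bursting is the likely outcome of refitting under Poisson. Overdispersion seems chiefly to stop bursts, because saturation blunts large counts while successive silent bins withdraw the sustaining excitation.

Tell users to sample Poisson(gλ), where λ is the model's mean and g comes from Gamma(shape r, scale 1/r), redrawn for each electrode and bin using your shape r. Since the effect's size is unknown, also simulate plain Poisson yourself and document the durations and intervals you measure.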